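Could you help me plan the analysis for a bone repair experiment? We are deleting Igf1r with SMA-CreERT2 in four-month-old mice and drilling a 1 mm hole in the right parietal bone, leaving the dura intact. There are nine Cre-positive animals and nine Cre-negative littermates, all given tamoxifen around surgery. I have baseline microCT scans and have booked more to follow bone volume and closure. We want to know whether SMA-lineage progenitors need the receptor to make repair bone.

Make your primary outcome new bone area on sections, traced separately at the outer surface, leading edge and dural surface, and test the genotypes where your driver recombines. SMA-CreERT2 reaches the first two sites but few dural cells, and the dural side supplies roughly 60% of new bone in this model.

Your scans pool all three. Halving bone at the targeted sites would remove only about a fifth of the new bone. If old skull fills 70% of the measured volume, that becomes a 6% difference, which is easily missed. Measuring only inside the hole would discard the growth on the surrounding surfaces.

1. Confirm the targeted sites in injured reporter mice given your exact deletion tamoxifen schedule, and name those sites as primary before seeing results.
2. Collect skulls at about five weeks. These holes close slowly, so early closure is unlikely to hide a difference.
3. Keep periosteum and dura attached, decalcify, cut sagittally through the defect center, and stain with hematoxylin and eosin.
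4. Include 0.5 mm of flanking bone, lengthening this for all animals if pilot slides show growth farther out.
5. Identify old cortex by its cement line, staining and collagen alignment, since density separates old from new poorly.
6. Outline new bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Average each area per mouse.
7. Compare genotypes site by site, with the dural side as an internal comparison. Report total new bone and microCT as secondary.

If these cells need Igf1r, the losses should follow the reporter map. Normal dural bone would tell you nothing about whether dural cells need the receptor, because most of them still have it.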